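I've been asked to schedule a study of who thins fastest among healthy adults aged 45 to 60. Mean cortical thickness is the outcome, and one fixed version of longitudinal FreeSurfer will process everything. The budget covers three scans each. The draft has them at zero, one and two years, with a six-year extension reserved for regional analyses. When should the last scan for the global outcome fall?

Software drift would be the standard worry, but the version is fixed.

The draft assumes that a broad average needs less time than its pieces to reveal who is changing. That follows only if averaging spares the signal. Where pieces change at partly separate rates, blending them brings people's true rates closer together while it quiets the noise, and the wait may be nearly as long.

Here I'd be blending regional thinning rates. If I stop at two years, most of the apparent differences between participants will be error, particularly at these ages, and I'll have spent the budget on a ranking that means little.

For healthy adults, the two reductions are known to be roughly equal. I should schedule for the mean as I would for a typical region, allowing it at most a modest advantage.

Reliability is S/(S + E/T), where T sums the squared deviations of scan times from their mean. The draft gives T = 2, whereas zero, three and six years gives 18 with the same number of scans. I'll get slope variance, S, from middle-aged people with at least four scans over more than four years, and error variance, E, from rescans days to weeks apart. One dataset could flatter the mean, so I'll use several for each. I'll pencil in six years, and confirm it against the less favourable estimates.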